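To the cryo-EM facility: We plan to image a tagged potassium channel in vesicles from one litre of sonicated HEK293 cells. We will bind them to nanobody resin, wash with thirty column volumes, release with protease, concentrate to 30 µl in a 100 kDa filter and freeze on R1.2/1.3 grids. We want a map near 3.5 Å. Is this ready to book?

Reply: Your plan treats whatever leaves a washed resin as fit to image. Washing seldom removes everything, and a filter enriches all that exceeds its cutoff. In an image, many things too small to recognise can add up to a haze.

Here, leftover proteins, protease and fragments would probably supply that haze, and weak channel signal could stall your analysis.

Cell-derived vesicles can image poorly however well the resin is washed, so please add size exclusion. It can greatly improve contrast and distribution without sorting the vesicles, probably by holding back smaller material. Concentrate to 0.5 ml, spin at 10,000g for 2 minutes, and inject onto a Superose 6 Increase 10/300 in elution buffer at 4 °C. Pool the void peak, typically at 8.5–9 ml, reduce it to about 30 µl and freeze immediately.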